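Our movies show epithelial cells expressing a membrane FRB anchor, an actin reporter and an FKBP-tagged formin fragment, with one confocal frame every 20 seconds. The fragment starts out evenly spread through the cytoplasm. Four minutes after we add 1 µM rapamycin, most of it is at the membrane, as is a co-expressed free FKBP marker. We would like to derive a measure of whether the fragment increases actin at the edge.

Begin with delivery. If a fraction f of the unrecruited fusion is free, and free molecules are captured with rate constant k, recruitment takes roughly 1/(kf), assuming rapid exchange and excess anchor. Strong retention by actin makes f small, which is when release with latrunculin A becomes necessary. Here the fragment arrives within minutes alongside free FKBP, so retention is not limiting. The rapamycin-only movies can be analyzed as they are.

After background subtraction, reporter intensity is approximately local concentration multiplied by a brightness factor. Let M be its mean in the outer 1 µm of the cell and C its mean in the cytoplasm. The shared factor cancels in R = M/C. Calculate R for every frame, and divide by its pretreatment average to obtain the fold change.

Since R also increases when C falls, examine M and C individually. A rise in both M and R that follows recruitment, and is absent with vehicle, supports actin gain at the edge. Attributing polymerization to the fragment itself requires further controls, such as an assembly-defective mutant.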